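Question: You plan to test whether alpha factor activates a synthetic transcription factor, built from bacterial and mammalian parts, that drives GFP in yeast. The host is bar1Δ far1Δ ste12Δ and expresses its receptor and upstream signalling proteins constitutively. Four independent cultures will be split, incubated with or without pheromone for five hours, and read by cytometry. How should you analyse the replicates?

Model answer: An indirect reporter can mislead when the stimulus also changes how much reporter cells accumulate. Pheromone can do this, producing a dose-dependent, promoter-independent rise of three- to fourfold even in far1Δ cells. Ordinarily, that calls for side-scatter normalization and constitutive controls before any statistics.

However, that rise requires Ste12, which this host lacks and the synthetic factor does not replace at its native targets. The standard analysis therefore applies. Subtract autofluorescence, calculate each culture's treated-to-untreated ratio, and take logarithms. Treat the four cultures as the replicates, and report the geometric mean fold change with its confidence interval.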